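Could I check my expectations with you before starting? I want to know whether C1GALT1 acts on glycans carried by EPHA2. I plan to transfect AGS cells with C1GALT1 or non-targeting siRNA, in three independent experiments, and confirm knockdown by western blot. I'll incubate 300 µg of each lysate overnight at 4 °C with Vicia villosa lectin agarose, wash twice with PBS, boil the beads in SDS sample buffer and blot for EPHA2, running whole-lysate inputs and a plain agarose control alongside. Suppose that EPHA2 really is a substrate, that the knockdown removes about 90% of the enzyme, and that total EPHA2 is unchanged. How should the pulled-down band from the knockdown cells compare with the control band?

C1GALT1 adds galactose to the GalNAc attached to serine or threonine, converting the Tn antigen into core 1. Vicia villosa lectin binds exposed Tn and loses that binding once the galactose is added. In control cells, most O-glycans on EPHA2 should therefore be extended and poorly recognised. With about 90% of the enzyme gone, newly made EPHA2 should carry more unextended Tn, and the usual two to three days after transfection should allow much of the older receptor to be replaced.

Could the lectin be catching EPHA2 through its N-glycans instead? It would need terminal GalNAc, which most N-glycans lack, and to produce a difference that GalNAc would have to change with the knockdown. C1GALT1 doesn't build N-glycans, so any such binding should add a similar background to both lanes. It doesn't alter the prediction.

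Since you are using equal amounts of lysate and total EPHA2 is unchanged, the pull-down will reflect how much of the receptor carries exposed Tn. The fold change is hard to predict, because the remaining enzyme will still extend some sites and capture depends on Tn density.

You should see a stronger pulled-down EPHA2 band from the knockdown cells than from the controls, with matching inputs and little or nothing on plain agarose.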